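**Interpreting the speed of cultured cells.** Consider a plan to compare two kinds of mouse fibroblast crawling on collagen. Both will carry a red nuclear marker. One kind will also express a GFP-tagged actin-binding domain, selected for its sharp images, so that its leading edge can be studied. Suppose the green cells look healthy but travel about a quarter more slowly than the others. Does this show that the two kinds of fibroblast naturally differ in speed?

The result would not establish a natural difference, because the groups also differ in whether they contain an actin probe. Any such probe may alter behaviour driven by actin, and a healthy appearance cannot rule that out. In Drosophila pupal fat body, GMA-GFP and Utrophin-GFP can change migration speed while labelling actin well. Whether this construct affects these fibroblasts is an open question, which the following procedure addresses.

1. Compare the two kinds of fibroblast using only their nuclear markers. This answers the speed question directly.

2. If leading-edge movies must accompany the speeds, take LifeAct-GFP as the first candidate. It can label the fly cells with no detectable effect on speed. It does disturb actin in some systems, however, so it needs testing here.

3. Decide how much bias would matter. When the difference of interest is about 25%, you might tolerate 5%.

4. For each kind of fibroblast, prepare matched cultures with and without the reporter, at the expression level you intend to use. Keep the collagen, cell density and temperature alike.

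5. Track the nuclei in every culture at one frame interval, since longer intervals yield lower measured speeds. Correct or delete faulty tracks.

6. Average the cells within each culture, and repeat with independent preparations. These preparations are the replicates, just as animals would be in a living tissue.

7. Subtract the reporter-free mean from the reporter mean in each preparation. Calculate the 95% confidence interval as the mean difference ± t × s/√n, where s is the standard deviation of the n differences and t has n − 1 degrees of freedom.

8. Keep the reporter if the interval lies entirely within your tolerance. Add preparations if it is too wide, because a nonsignificant difference alone is insufficient. If speed shifts, reduce expression or change reporter and test again.

Conclude that the fibroblasts differ naturally only if the gap persists without a reporter, or with one that has passed this test.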